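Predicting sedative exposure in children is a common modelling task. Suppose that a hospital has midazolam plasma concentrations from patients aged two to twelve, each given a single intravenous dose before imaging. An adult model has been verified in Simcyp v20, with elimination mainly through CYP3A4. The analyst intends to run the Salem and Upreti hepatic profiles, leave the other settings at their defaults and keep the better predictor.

Drug injected into a vein bypasses intestinal first pass, so its AUC is simply dose divided by systemic clearance. For midazolam, that clearance is mainly hepatic.

Extra care is needed when a drug is swallowed and heavily metabolised in the gut wall. Version 20 couples Salem to a maturing intestinal curve and Upreti to no intestinal ontogeny, so an oral comparison requires the gut curve to be set and varied separately. These children were dosed intravenously, and the planned comparison is sound.

Match the virtual population to the patients' ages, weights and doses, and run each hepatic profile. For every child, divide predicted by observed AUC to obtain the fold error, FE. Summarise bias as 10^mean(log10 FE) and overall error as 10^mean(|log10 FE|). Overall error within 2 is acceptable, and within 1.25 is good. Regress FE on age and retain the profile with small errors and little slope.

Neither profile has proved best everywhere, so confirm the choice in independent patients where possible.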